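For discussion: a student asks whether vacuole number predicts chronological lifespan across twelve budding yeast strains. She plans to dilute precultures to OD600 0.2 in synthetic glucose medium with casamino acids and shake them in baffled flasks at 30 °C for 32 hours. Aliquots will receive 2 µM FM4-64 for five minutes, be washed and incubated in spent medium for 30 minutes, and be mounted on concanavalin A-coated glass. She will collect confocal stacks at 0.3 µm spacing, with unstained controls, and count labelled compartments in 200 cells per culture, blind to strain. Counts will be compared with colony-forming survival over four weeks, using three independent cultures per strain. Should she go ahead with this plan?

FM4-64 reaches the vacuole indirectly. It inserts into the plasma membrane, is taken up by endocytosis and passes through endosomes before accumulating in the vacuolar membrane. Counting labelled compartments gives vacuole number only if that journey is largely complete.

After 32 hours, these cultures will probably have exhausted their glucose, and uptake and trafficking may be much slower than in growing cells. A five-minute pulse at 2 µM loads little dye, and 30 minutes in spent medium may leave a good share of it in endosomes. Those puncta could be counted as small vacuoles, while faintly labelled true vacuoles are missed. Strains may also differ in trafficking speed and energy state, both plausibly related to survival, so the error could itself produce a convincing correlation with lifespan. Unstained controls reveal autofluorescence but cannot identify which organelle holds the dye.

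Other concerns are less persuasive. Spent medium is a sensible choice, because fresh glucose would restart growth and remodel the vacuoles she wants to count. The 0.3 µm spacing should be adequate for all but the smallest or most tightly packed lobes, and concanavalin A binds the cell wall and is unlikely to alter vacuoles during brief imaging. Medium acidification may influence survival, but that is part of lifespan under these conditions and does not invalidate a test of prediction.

The question to settle is therefore how long delivery takes in each strain at this age. Thirty minutes suits rapidly growing cells, and if depleted cells move membrane severalfold more slowly, the same journey would take hours. A time course would show this, because dye in transit should leave the surface and puncta and collect around vacuoles. Transmitted light provides a reference that does not depend on trafficking, whereas a tagged vacuolar membrane protein may itself be drawn into the lumen during starvation. Checking just one strain would not do, since differences in transport speed are what could create the false correlation.

She should replace the 30-minute chase before starting the survival series. I would budget about three hours in spent medium at 30 °C as a provisional figure, and check all twelve strains hourly up to five hours, choosing for each the shortest chase that reliably outlines its vacuoles. Where labelling stays incomplete, only compartments confirmed by transmitted light should count. She should also schedule each pulse backwards from a common imaging time of 32 hours, so that every strain is counted at the same culture age.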